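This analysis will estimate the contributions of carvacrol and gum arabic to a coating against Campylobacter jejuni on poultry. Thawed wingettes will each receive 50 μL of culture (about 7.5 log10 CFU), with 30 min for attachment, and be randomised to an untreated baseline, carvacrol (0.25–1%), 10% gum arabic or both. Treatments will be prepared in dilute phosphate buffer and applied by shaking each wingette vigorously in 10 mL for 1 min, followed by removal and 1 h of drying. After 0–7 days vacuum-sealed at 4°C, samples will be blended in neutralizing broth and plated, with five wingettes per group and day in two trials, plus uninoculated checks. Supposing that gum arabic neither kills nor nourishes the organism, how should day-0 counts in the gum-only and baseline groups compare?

A plate count responds to the viable cells still on the wingette when you blend it, so a cell that has been washed away looks the same as one that has been killed. Your gum-only wingettes are shaken in 10 mL of liquid and then lifted out of it, while the untreated baseline keeps its whole inoculum.

How much could leave with that liquid? After 30 minutes, some Campylobacter will be attached or lodged in crevices and feather follicles, but much of such a heavy inoculum will still sit loosely in the surface water film. Vigorous shaking is essentially how a carcass rinse recovers bacteria for counting. Removing half the cells would lower the count by 0.3 log, and removing 90% would lower it by 1 log. Both are plausible, and large enough to pass for a modest antimicrobial effect. Neutralizing broth and uninoculated checks cannot reveal this loss.

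The gum could also work the other way, since its film might retain some contaminated liquid or protect this desiccation-sensitive organism during drying. However, only a small part of the 10 mL leaves on the wingette, so most dislodged cells stay behind. Protection is unlikely to make up that loss over one hour on moist skin, provided the baseline spends the same hour in air.

I would therefore expect day-0 counts to be lower in the gum-only group, by roughly 0.5 to 1 log, even with completely inert gum. The same washing loss would inflate carvacrol's apparent effect against the baseline. Add a buffer-only group with identical shaking and drying, and use it as the reference for estimating each ingredient's contribution. Inert gum should come out close to that group. Plating the spent buffer and gum liquids would confirm that the missing cells were removed alive.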